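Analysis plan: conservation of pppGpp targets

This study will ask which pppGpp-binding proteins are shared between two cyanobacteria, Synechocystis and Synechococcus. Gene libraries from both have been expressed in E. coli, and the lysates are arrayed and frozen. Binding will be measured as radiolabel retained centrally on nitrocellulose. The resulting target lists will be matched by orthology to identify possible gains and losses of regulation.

A missed binder could masquerade as an evolutionary loss. Because GTP-binding proteins in lysates can mask selective binders, competition restricted to hits would come too late. We will therefore screen both complete libraries with and without 100 µM unlabeled GTP. Within each plate and condition, excluding controls, Z will equal (fraction bound − mean)/standard deviation. Exceeding 2.5 in either condition will qualify a protein, preserving targets that also bind GTP. Since the improvement in detection is not well established, apparent species differences will be checked using both purified orthologs.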